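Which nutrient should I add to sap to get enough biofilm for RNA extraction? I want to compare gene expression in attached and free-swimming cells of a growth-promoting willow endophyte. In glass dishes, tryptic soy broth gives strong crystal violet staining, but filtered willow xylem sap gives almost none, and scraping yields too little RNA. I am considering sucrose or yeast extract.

Try changing the dish surface before feeding them. Supplements will alter the expression you want to measure, and food may not be the limit. Xylem bacteria normally meet cellulose-rich walls and can attach poorly to untreated glass in sap. A layer of dopamine-linked carboxymethyl cellulose (CMC) may give you several times the coverage.

Start with sodium CMC at 10 mg/mL in 0.1 M MES (pH 5.5) and mix in one-third volume of ethanol. Add one molar equivalent of DMTMM, wait 15 minutes, and add 0.7 equivalents of dopamine hydrochloride. Stir for a day at room temperature, protected from light. Purify by dialysis (two days in 1% NaCl, three in water), lyophilize, and store at −20°C. Use standards at 280 nm to check for around 2.5 dopamine groups per 100 glucose units.

For a pilot, redissolve it in water at 5, 10 and 20 mg/mL, with water alone as the control. The highest is the likeliest choice. Add 20 µL of 1 M NaOH per mL, leave on glass overnight at 37°C, and rinse three times. Check a spare dish for Calcofluor White fluorescence.

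Inoculate sap and broth at OD600 0.1 on each surface and allow 24 hours at 28°C. Record growth so you can tell hunger from failed attachment. Every combination needs an uninoculated dish, because CMC itself may turn purple.

Pour off the liquid, stain for 25 minutes in 1% crystal violet, and wash three times. Divide stained by total area across at least ten fields per condition, and replicate with independent cultures. Pick the coating with the clearest gap over its blank, then harvest RNA from unstained dishes prepared the same way.

The evidence is slim and concerns coverage, so check your RNA yield before booking sequencing. Revisit nutrients if growth in sap really is poor.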